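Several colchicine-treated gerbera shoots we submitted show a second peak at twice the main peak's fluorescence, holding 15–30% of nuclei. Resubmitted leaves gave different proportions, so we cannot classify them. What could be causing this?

Most likely these shoots are mixoploid. Colchicine often doubles only part of a meristem, so each leaf inherits a different share of diploid and tetraploid cells. However, diploid nuclei in G2 and pairs of stuck nuclei land at the same position, so the second peak alone does not prove it.

The quickest check is to submit three or four untreated shoots of the same cultivar alongside the treated ones, using newly expanded leaf blades of matching age. Ask for the histograms, with at least 5,000 nuclei, doublets gated out and the 8C position on scale.

- Mixoploidy is the answer if the treated shoots consistently have a larger 4C fraction than the controls. A small 8C peak from dividing tetraploid cells supports this, though its absence does not exclude it.
- Normal G2 or endoreduplicated nuclei are likely if the controls show a similar second peak. The proportion varies with tissue and age, so avoid tiny growing leaves, petioles and midribs. Shoots that match the controls can be classed as diploid.
- Doublets are responsible if the peak shrinks with pulse-width gating or dilution, and a peak at three times the main one is another clue. Gentler chopping of less tissue and filtering through 30 to 50 µm mesh should help.

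Provided the main peak matches the diploid control, none of these shoots is a solid tetraploid yet. Have the lab confirm that with an internal standard, because a tetraploid with its own G2 peak gives the same pattern further along the axis.

If they are mixoploid, multiply those with the highest 4C fractions for two or three cycles, separating and labelling individual axillary shoots each time, then retest. Keep those with no diploid peak in two successive leaves, and check again after acclimatisation. If the proportion never rises, the doubled cells may be confined to one layer. In that case, regenerate adventitious shoots from petioles if your cultivar allows it, or treat fresh, smaller buds.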